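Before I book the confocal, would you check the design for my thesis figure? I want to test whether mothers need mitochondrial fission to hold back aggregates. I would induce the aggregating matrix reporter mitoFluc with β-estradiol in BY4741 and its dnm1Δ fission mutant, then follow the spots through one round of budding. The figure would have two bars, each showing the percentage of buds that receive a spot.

Plan for a third bar. In BY4741 with mitoFluc, dnm1Δ leaves aggregates mainly in mitochondrial nets and lowers inheritance, so your two bars would make remodeling look dispensable. With the fusion gene FZO1 also deleted, mitochondria remain tubular and inheritance exceeds that of wild type.

Use your first session to image a mitochondrial marker alongside the reporter. When you confirm nets, add dnm1Δ fzo1Δ and score it the same way. Put both mutants beside wild type, and say in the legend that the double mutant shows the effect of losing fission and fusion together.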